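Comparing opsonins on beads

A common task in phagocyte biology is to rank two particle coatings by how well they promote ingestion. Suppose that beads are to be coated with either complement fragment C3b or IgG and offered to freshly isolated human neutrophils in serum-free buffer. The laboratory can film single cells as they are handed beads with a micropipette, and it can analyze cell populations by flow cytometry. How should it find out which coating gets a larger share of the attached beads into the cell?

Measure this share in suspension, by quenching the fluorescence of beads that remain outside. Films answer a different question. Neutrophils engulf pipette-delivered C3b and IgG beads with similar pull-in speed and cortical tension, yet in suspension most cell-associated IgG beads are internalized while a larger share of C3b beads stays outside. Firm contact from the pipette may encourage engulfment, but coating dose, other assay conditions or simply the different readouts could also explain the contrast. Mechanics describe how uptake proceeds and do not tell you how often it happens.

1. Coat beads that carry an Atto647-labeled oligonucleotide. Match the surface densities of the two opsonins, so that a difference in amount is not mistaken for a difference in kind.
2. Shake ten beads per cell at 37°C for 25 minutes. Include cells without beads to measure background.
3. Stop uptake on ice and divide each sample in two.
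4. Add complementary quencher oligonucleotide to one half, at 1 µM final, and an equal volume of buffer to the other.
5. Leave both on ice for ten minutes, fix, and run flow cytometry. Confirm that free beads treated with quencher go dark.
6. Take the mean fluorescence of the cells in each half and calculate the surviving fraction: (quenched mean − background) / (buffer mean − background).
7. Compare the coatings within each donor. A lower fraction means that more of the bound beads remain outside, which confocal microscopy can confirm.

Step 6 must use the mean. One internalized bead keeps a cell positive however many others sit on its surface, so the percentage of positive cells can hide a substantial difference between coatings.

Measure afresh for each new bead preparation instead of assuming the same gap. Reserve the micropipette for questions about mechanics, and rank the coatings by their surviving fractions.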